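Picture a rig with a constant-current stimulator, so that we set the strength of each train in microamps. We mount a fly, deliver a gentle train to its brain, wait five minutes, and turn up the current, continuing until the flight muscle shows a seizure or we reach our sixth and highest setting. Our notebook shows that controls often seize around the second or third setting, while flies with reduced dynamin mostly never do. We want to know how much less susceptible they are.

Most people would first mark the non-responders as "above maximum" and fit a survival curve against current. But that assumes the fly at setting six is unchanged by settings one through five. Trains too weak to provoke a seizure seem able to guard against the next one, even five minutes later, and some genotypes gain more protection than others. Regulating current does nothing to remove that history.

So take new flies and draw lots within each genotype. Half climb all six settings. Half begin at the fourth, above where responders usually seize, and climb to the sixth. Check with single pulses that the giant fiber pathway still works. Then ask what share of each group seized, comparing genotypes by Fisher's exact test for each starting point.

If every fly has a fixed threshold, where you begin cannot change that share. If the dynamin flies lose their resistance when you begin high, your survival curve was partly measuring the procedure. This idea rests on a small amount of work, which is why you run both versions on your own rig.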